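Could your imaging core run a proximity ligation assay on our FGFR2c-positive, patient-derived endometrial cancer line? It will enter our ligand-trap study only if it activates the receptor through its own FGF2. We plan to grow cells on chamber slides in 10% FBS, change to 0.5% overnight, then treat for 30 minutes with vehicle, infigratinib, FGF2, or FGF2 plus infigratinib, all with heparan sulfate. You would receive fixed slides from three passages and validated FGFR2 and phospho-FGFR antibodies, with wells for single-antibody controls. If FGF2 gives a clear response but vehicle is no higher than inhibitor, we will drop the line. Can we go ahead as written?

The conventional reading is that low serum removes outside stimulation, so an autocrine line keeps a basal phospho-FGFR2 signal that infigratinib suppresses. Thirty minutes should suffice, since receptor phosphates turn over quickly. Validated antibodies, single-antibody wells and three passages address background and reproducibility, while added FGF2 shows that the receptor and assay work.

But could a truly autocrine line produce exactly the result that gets it dropped? The positive control bypasses the cell's own ligand supply. FGF2 has no signal peptide and leaves by direct passage across the plasma membrane, a regulated process involving phosphoinositides and kinase activity. Both its production and its release can depend on growth conditions. A night in 0.5% serum, after discarding the conditioned medium, could therefore quiet the loop being tested. Those cells would still respond well to added FGF2, with vehicle no higher than inhibitor.

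Against this, FGF2 held on surface heparan sulfate can survive a medium change, and some tumour lines keep signalling through starvation. So the design may well detect a strong loop. Nothing given tells me that this line's supply is independent of serum, however, and exclusion rests entirely on that assumption. I would not call a false negative the likeliest outcome, but it is plausible enough to undermine the decision rule.

Testing in growth medium would close that gap, although an inhibitor-sensitive signal there would not identify the ligand, because infigratinib blocks the kinase whatever activates it. Serum itself supplies little FGF2, so suppression by an FGF2-specific blocker would point to the cells as the source.

I would go ahead with an amended layout. Add vehicle and infigratinib wells kept in 10% FBS, and include an overnight FGF2-neutralizing antibody arm, with matched control IgG, at both serum levels. Drop the line only if neither condition shows basal activation that depends on FGF2.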